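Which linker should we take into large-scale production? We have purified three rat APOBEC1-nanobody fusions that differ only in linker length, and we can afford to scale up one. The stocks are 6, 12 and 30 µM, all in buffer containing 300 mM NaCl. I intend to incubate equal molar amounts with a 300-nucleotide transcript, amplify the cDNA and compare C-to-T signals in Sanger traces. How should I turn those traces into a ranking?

Equalize the final salt at about 20 mM before you rank anything. Reaching 1.2 µM enzyme from your stocks would carry in 60, 30 and 12 mM NaCl, respectively. Purified APOBEC1 fusions can be so salt-sensitive that editing vanishes from Sanger traces by 75 mM, so your most concentrated stock could win regardless of its linker. Putting all three in physiological buffer would probably just give three blanks.

1. Concentrate the two dilute proteins to 30 µM, and remeasure them after spinning out any precipitate.
2. Calculate the salt from every ingredient as stock salt concentration × added volume / reaction volume. Using 1 µL of protein in 25 µL gives 1.2 µM enzyme and 12 mM NaCl. Top up to 20 mM, allowing for salt in the other reagents.
3. Include 20 mM Tris pH 7.5, 5 mM DTT, RNase inhibitor and 0.1 µM transcript.
4. Prepare matching reactions at 50, 75 and 150 mM NaCl for each fusion, and one without enzyme.
5. Incubate for 16 hours at 37 °C. The bench is no substitute, because 25 °C can also leave no visible editing.
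6. Reverse transcribe, amplify and sequence. Calculate T/(C+T) from sense-strand peak heights at the same positions for every fusion, favoring unpaired cytosines after A or U.
7. Rank the fusions on their low-salt values, repeating the reactions to see whether the order holds.

A working enzyme may convert only about a quarter of the molecules at a good site. Values under roughly 5–10% are too noisy to rank. If everything is blank, recheck salt and temperature before blaming the linkers.

The evidence for these limits is narrow, and other labs have had mixed results. Your salt series will show whether they hold for your proteins before you pay for production.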